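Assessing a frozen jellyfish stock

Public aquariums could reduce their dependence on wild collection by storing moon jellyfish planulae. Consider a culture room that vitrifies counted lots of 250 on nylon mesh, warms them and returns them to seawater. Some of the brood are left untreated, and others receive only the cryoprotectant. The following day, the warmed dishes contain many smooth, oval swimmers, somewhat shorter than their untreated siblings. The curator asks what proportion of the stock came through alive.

The shorter length is the important observation. At the same proportions, a body 70% as long has only about a third of the volume, and may be part of a larva. Vitrified coral larvae can apparently separate into pieces that swim and look normal, inflating recovery however carefully the lot was counted. Support for this is limited even in corals, so it must be checked directly in jellyfish.

1. At 24 hours, tally the bodies with normal form and directional movement. Ciliary beating or spinning does not qualify.
2. Image an unbiased sample of about 100 from each group with a micrometer scale.
3. Estimate volumes as (4/3)πb²c, taking b and c as the semi-major and semi-minor axes of a fitted ellipse.
4. Compare medians and histograms across the three groups.

An equal reduction with cryoprotectant alone points toward shrinkage, whereas a large reduction confined to vitrified lots suggests fragmentation. In the latter case, give the curator 100 × swimmers/250 as an upper limit on whole-larva survival, together with the warmed-to-untreated median volume ratio.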